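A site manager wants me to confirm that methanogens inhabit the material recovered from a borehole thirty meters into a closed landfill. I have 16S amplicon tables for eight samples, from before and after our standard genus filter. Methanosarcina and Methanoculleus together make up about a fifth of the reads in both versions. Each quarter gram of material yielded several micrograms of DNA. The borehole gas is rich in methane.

Methanogens that pass a contaminant list need a closer look when sample DNA is scarce, since they can occur in extraction blanks and the lists mostly cover bacteria. In that case, I would need sequenced controls capable of detecting archaea. These extracts, however, contain micrograms of DNA, and trace reagent DNA could not plausibly supply a fifth of their unfiltered reads. The ordinary interpretation holds. I will report that both genera are abundant members of the landfill community, consistent with the gas, and send the manager the usual summary.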